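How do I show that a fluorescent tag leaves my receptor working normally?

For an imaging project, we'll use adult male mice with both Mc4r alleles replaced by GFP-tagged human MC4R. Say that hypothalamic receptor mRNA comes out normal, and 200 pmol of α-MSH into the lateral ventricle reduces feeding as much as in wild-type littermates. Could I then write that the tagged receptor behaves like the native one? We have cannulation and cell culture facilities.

Run 40 pmol of α-MSH alongside the 200 pmol before you write that. Males homozygous for tagged human MC4R can look entirely normal at the higher amount while failing to respond to the lower one, which remains effective in littermates. Normal mRNA does not rule this out.

1. Prepare α-MSH at 20 and 100 pmol/µL in artificial cerebrospinal fluid. Don't switch peptides, as both β-MSH and a 1 nmol dose of melanotan II miss the deficit.
2. Give each genotype vehicle and both solutions, as 2 µL injections into the lateral ventricle two hours before the lights go out.
3. Record food intake for five hours. For each mouse, calculate test-day intake divided by intake during those same hours the day before.
4. Test whether the effect of dose depends on genotype, using the interaction term. "Significant in littermates, not significant in knock-ins" is not itself evidence of a difference.
5. Make sure the doses were informative. Move the low dose up if littermates don't respond to it, or down if both genotypes respond maximally at both doses. If your knock-ins respond to neither, try a stronger agonist and check how much receptor reaches the cell surface.

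If you find a deficit, don't immediately blame GFP or the human sequence, because your allele changes both. Human MC4R is roughly tenfold less sensitive to α-MSH than mouse MC4R for Gs activation in cells, but the tag or lower surface expression could contribute in your line. To separate them, compare mouse, untagged human and tagged human receptors in a direct G protein activation assay, measuring surface levels alongside.

For the paper, write "normal sensitivity to α-MSH" if the genotypes match at a submaximal response. If the knock-ins are weaker only at the low dose, describe the receptor as functional and the line as less sensitive.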